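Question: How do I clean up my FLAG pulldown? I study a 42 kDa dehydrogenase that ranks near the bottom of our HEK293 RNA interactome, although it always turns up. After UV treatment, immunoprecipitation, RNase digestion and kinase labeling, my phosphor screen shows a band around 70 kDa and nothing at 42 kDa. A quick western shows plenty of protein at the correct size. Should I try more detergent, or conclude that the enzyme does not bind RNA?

Best answer: First find out whether the 70 kDa band contains your enzyme. A protein can rank low because only a scarce form of it binds RNA, and a quick western may miss that form. Reading only the 42 kDa position assumes that all copies behave alike.

Run inputs and immunoprecipitates washed in 1 M NaCl, using tagged cells with and without UV, untagged cells and a known binder. Record radioactivity over the uncut membrane, then probe that very membrane for FLAG at short and long exposures. Compare every labeled band with every FLAG band. Both signals must be missing from untagged cells, and label with no FLAG counterpart may still be a partner.

If there is a match, examine the unirradiated lane. An unlabeled FLAG band there means that crosslinked RNA does not explain the shift, even if UV strengthens it. A band seen only after UV could be an RNA adduct or a crosslinked partner, so titrate the RNase.

Presence without UV does not establish that the form existed in cells. Before reporting a subpopulation, exclude cleavage after lysis by asking whether the band grows as lysate stands, fades with protease inhibitors or vanishes when you move FLAG to the other end. This matters most for anything below 42 kDa.

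Next, score each form as its background-subtracted radioactivity divided by its own unsaturated FLAG signal. If a form is a twentieth of the recovered protein, dividing by the total understates its labeling twentyfold. Estimate its cellular share from the input, since the beads may enrich it. Do not declare the 42 kDa form inactive, because its RNA might be hard for the kinase to reach.

If some condition increases the enzyme's interactome enrichment, repeat the assay there and see whether the minor form and its label rise together. Precedent for such subpopulations is thin, so use denaturing repurification and mass spectrometry to identify yours and exclude a partner.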